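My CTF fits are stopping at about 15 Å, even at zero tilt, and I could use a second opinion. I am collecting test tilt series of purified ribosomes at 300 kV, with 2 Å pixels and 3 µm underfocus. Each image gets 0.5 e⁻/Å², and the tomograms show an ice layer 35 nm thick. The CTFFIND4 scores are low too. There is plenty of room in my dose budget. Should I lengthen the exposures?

Yes, raise the exposure to about 3 e⁻/Å² per image, which totals 123 e⁻/Å² with 3° steps over ±60°. Extra dose fails to extend fits in untilted cellular lamellae already receiving about 1–9 e⁻/Å², where the limit follows thickness and thinner milling is the thing to try. Your ice is only 35 nm thick, so the defocus spread through it is negligible at this resolution. Shot noise is the natural explanation for such faint images. Record one brighter series in similar ice, and confirm that the fitted resolution improves along with the score.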